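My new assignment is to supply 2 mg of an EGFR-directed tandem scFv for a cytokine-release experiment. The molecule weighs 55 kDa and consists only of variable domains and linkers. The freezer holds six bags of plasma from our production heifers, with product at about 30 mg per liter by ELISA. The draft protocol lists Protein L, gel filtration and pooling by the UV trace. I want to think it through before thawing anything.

What stands out is that milligrams of product are sitting in grams of bovine IgG. At that excess, even slight retention on Protein L matters, whatever the supplier's table says about cattle. Happily, my molecule has no Fc, so Protein G should catch the IgG and let the product go. I also have to watch for albumin bound to product, and for bovine kappa chains near 50 kDa, which the UV trace cannot distinguish from monomer.

I will start by bringing the plasma to 50% ammonium sulfate saturation and dissolving the pellet in PBS. That should preserve around nine tenths of the product with little albumin. Protein L capture follows, with washing, acid elution, neutralization and exchange into PBS at pH 7.2.

Then comes my main change to the draft. The eluate goes over Protein G, and **the flow-through is the fraction I save**. ELISAs on both sides will give product recovery and IgG removal, the latter as 1 − (IgG mass after / IgG mass before). Experience across constructs is slim, so I will try an aliquot first and drop this column if my product binds. I cannot expect albumin removal here, since recombinant Protein G usually lacks the albumin-binding domain.

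Next, Superdex 200 will resolve aggregates, dimer and monomer. I will hold the fractions separately and silver-stain about 500 ng of each on nonreducing 8% acrylamide, looking for a band just under the product. If reduction moves it to about 25 kDa while the product remains at 55, it is probably light-chain dimer. Blots will distinguish product from unreduced albumin, which migrates close by.

Finally, I will combine the least contaminated monomer fractions and discard the dimer shoulder, where albumin complexes are more plentiful. Should kappa chains linger, an antigen-negative control will help show whether they disturb the cytokine readout.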